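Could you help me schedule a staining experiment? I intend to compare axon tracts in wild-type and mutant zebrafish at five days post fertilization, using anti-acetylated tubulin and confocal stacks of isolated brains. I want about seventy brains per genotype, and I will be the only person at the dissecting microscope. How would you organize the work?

Larval zebrafish brains can come out whole without forceps, because bodies fixed in trichloroacetic acid and briefly digested can crumble around them. That could spare you 140 dissections.

Recovery rates aren't established, so rehearse on ten extras. Anesthetize them and fix for several hours at room temperature in 2% trichloroacetic acid in PBST (PBS plus 1% Triton X-100). Wash, rock in collagenase (1 mg/mL in PBS) until they start separating, 20 minutes at most, then rinse and swirl gently.

Tally intact brains and stain alongside a few conventionally fixed, dissected siblings. If numbers and tracts satisfy you, process both genotypes this way. If only dissection preserves the tracts, dissect.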